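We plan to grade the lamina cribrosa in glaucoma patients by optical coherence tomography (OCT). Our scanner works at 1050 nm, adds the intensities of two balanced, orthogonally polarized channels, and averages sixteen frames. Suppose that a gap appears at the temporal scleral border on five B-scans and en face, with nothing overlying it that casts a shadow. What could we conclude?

Best answer: Most readers would ask about vessel shadowing, but you have specified an unobstructed site.

Your views do all come from one acquisition, so a detection fault would run through them all. For that to mislead you, something must be able to hide intact tissue consistently. In conventional OCT, scleral birefringence can do so by shifting light out of the only polarization state detected, producing a false disinsertion.

Your scanner, however, sums the intensities of both states. Whatever leaves one channel is counted in the other, so these images are already polarization-independent, and the gap would have passed the relevant test. Its presence on neighbouring slices also argues against noise. Grade it in the ordinary way as a focal defect consistent with disinsertion, and record its position and extent. You need neither a rescan nor a birefringence caveat.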